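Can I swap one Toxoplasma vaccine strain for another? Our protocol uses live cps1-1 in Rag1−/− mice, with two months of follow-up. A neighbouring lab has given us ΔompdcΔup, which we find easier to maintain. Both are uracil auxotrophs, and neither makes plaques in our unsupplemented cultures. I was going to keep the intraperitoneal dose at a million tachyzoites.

Do not swap on that evidence. ΔompdcΔup needs only about 1 µM uracil to start replicating, whereas cps1-1 needs around 30. Even without reverting, your dose can multiply and kill these mice in two to three weeks.

Compare washed stocks in fibroblasts with no uracil and with doubling concentrations from 0.25 to 512 µM. After 32 hours, find where mean parasites per vacuole first exceeds the zero control. Keep cps1-1 if the newcomer responds much earlier. No cutoff guarantees safety, so pilot any replacement for at least four weeks with humane endpoints.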